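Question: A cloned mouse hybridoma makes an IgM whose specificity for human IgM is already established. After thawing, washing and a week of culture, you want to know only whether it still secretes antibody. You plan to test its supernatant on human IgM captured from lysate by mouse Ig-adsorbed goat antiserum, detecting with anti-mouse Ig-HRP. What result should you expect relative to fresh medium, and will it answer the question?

Model answer: The sample resembles the antigen that the coat is meant to capture, so it might be retained without recognising anything. Anti-human IgM can indeed hold mouse IgM after adsorption on mouse Ig, probably because their μ chains have epitopes in common. In a screen for specificity this creates false hits, and calls for an additional detector such as protein G-HRP over a F(ab')2 coat.

To mislead, however, the route of binding has to matter, and here only secretion is in question. Whether the antibody grips the antigen or is gripped by the coat, the hybridoma must have made it.

A secreting culture should therefore read well above fresh medium, and one that has stopped should read at the blank. Run the assay as planned, and accept a clear positive as evidence of secretion.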